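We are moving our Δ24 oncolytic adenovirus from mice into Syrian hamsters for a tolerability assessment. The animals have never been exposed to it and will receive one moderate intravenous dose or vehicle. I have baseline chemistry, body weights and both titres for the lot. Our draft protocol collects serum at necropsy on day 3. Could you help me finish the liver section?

Liver enzymes can rise in two separate windows after intravenous adenovirus. In mice, a rise near 12 hours tracks capsid-associated death of Kupffer cells, the resident macrophages. Injury at 48–72 hours is linked to hepatic viral gene expression and can be severe. Your necropsy sample could miss an early episode that has already resolved.

Findings vary among mouse labs, and hamsters support more viral replication, so verify the timing in your animals.

1. Pilot 6, 12, 24, 48 and 72 hours against vehicle, staggering animals to respect blood volume limits. Extend sampling if values are still climbing.
2. Keep an early and a late collection for both main groups, provisionally at 12 and 72 hours.
3. Assay ALT, AST and LDH, treating LDH as a nonspecific hint of macrophage death.
4. Compare treated animals with vehicle at each time, and report particle and infectious doses.
5. Set humane endpoints beforehand, watch for prostration 10–30 minutes after dosing, and follow weight and condition throughout.

Do not call the dose tolerated on the strength of one normal panel.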